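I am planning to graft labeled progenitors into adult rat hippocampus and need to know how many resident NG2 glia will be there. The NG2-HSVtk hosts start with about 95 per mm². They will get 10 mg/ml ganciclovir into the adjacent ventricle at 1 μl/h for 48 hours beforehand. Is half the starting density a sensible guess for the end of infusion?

Plan on fewer than one resident cell per mm², calculated as 95 times a surviving fraction below 0.01. At your 240 μg daily dose, roughly 85% disappear in the first day alone. Guessing half gives too much weight to their usual quiescence. Deaths trigger neighbors to divide, apparently exposing practically all of them to ganciclovir by 48 hours.

Outcomes vary among labs, so count NG2/Olig2 double-positive cells in ungrafted hosts first. Expect inflammation and neuronal loss at the graft site, and measure density again after withdrawal, when this estimate no longer applies.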